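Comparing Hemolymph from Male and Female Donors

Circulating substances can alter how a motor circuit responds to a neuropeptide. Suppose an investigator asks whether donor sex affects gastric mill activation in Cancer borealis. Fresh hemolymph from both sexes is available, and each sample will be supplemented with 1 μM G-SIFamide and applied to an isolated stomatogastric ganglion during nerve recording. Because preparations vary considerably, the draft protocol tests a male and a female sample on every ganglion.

The critical detail is that each ganglion would meet G-SIFamide in hemolymph twice. The first encounter largely disables gastric mill activation for hours, so the second sample appears weak regardless of sex. Washing does not help, and an intact pyloric response conceals the loss.

Each ganglion should therefore receive one randomly assigned sample. Identify the rhythm from prolonged inferior cardiac bursts (at least one second) with pyloric interruptions, since alternation between the lateral and dorsal gastric neurons is unreliable. Calculate one rhythmic fraction per ganglion and compare the sexes as independent groups.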